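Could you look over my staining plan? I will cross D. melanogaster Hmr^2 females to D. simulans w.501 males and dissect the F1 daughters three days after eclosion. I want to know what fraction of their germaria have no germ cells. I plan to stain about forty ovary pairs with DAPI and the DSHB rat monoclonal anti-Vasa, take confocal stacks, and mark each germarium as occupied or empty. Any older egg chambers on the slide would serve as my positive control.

Change the antibody before you dissect. In this cross, the rat monoclonal misses germ cells from the germarium through stage 3, stem cells included, so you would record occupied germaria as empty. Older hybrid egg chambers do stain with it, which means your proposed control would pass while the count was wrong.

Get an anti-Vasa that recognizes the protein of both species. A rabbit polyclonal with that property reveals the early cells, and one working recipe is 30 minutes of fixation in 3.7% formaldehyde followed by the antibody at 1:500. Confirm that yours stains germaria from both melanogaster and simulans, and then set the laser power and gain on hybrid germaria. For identification independent of Vasa, you can add alpha-spectrin to show spectrosomes and fusomes, and Traffic jam to mark somatic cells.

Expect most germaria to lack germ cells even with the right antibody, because the loss is largely real. You are making the switch to see the occupied minority. Calculate your empty fraction from the validated polyclonal stain.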